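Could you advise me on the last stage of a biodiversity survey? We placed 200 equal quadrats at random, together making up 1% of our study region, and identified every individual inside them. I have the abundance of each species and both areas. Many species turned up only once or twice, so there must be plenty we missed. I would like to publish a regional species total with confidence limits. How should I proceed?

Data like yours arise because quadrats catch nearly all the common species but only a chance selection of the rare ones. Much of your total will therefore be inferred, and the limits must reflect that.

First, test whether a logseries fits, using a chi-squared test. Singletons should outnumber doubletons about two to one.

Next, obtain α from s = α ln(1 + n/α), using your species count s and individual count n. For quadrat area a in total and regional area A, take ω = aα/n and estimate S = α ln(1 + A/ω).

The variance matters most. Avoid Fisher's classical species-count formula, which saturates at α ln 2 regardless of your effort. With 1% sampled, it makes the standard error roughly three to five times too small. Use this instead:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x),

where U = S − s, x = a/(a + ω) and X = A/(A + ω).

Publish S ± 1.96√Var(S) as conditional on the model. It makes no allowance for clumping, and field validation reaches only to a doubling of area. You can test that much by predicting your full count from half the quadrats.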